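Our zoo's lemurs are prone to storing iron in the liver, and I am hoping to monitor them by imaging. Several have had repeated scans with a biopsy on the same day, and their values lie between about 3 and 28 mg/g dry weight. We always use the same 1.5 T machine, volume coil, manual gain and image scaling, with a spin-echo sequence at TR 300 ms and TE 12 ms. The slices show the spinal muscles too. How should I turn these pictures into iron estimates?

Build your first calibration on liver intensity alone. It is tempting to divide by muscle to remove differences in scanner scaling, but your setup should produce few such differences. The muscle reading has scatter of its own, and division passes that into every estimate. This matters most with short TR and iron below about 34 mg/g, which describes your collection. Even at TR 1200 ms, expect only a slight benefit from the reference.

1. Choose a central slice and outline about 10 × 10 mm of even liver tissue, keeping away from vessels and artifacts. Call its mean S. Record a matching region lying wholly within paraspinal muscle for comparison.

2. Fit ln(iron) = a + b × S, taking the logarithm of iron only. Expect b to be negative, since iron darkens the liver. Passing–Bablok regression would serve for independent pairs. For your repeat visits, use a mixed model with lemur as a random effect and residual variance that changes with signal.

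3. Convert new readings with iron = exp(a + b × S).

4. Repeat the fit with liver/muscle in place of S. Compare residual scatter across the iron levels you care about, and retain muscle only if the error falls. Rank correlation cannot settle this, because two measures can order animals identically yet differ in precision.

5. Remove all visits from one lemur, refit, and predict its biopsies. Do this for every animal and plot the percentage differences.

6. Scan a phantom at each session to detect drift. A change in gain, coil, scaling or scanner invalidates the raw-signal curve. Working across such changes needs a reference or relaxometry, and even ratios may not transfer between scanners.

This advice rests on limited minipig data from one machine, so let your own validation decide whether it is fit for lemur care. Fibrotic livers and surface coils would need separate checks.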